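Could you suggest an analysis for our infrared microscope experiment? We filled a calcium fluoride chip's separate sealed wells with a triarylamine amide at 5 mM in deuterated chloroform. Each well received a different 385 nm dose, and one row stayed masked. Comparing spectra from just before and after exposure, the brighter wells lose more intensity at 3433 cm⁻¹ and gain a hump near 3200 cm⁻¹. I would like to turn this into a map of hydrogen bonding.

Make it a map of maximum possible bonding. Your hump suggests photo-oxidation, and radical cations apparently form mixed-valence aggregates with neutral neighbours. A radical content of a few percent can thus disturb several times that share of molecules, depleting free N–H without necessarily adding hydrogen bonds. Deducting the radical fraction cannot undo this.

First, integrate the 3433 cm⁻¹ band to get A for each well. Compute α = 1 − A/(cℓε), where c is total concentration, ℓ is well depth and ε is the integrated molar absorptivity of fully dissociated neutral compound. Unexposed wells give estimates, while exposed wells give ceilings.

Next, map the sharp oxidation band near 1566 cm⁻¹, and keep both it and the hump out of any bonded total. These assignments have limited support, so compare their time courses with 820 nm absorption and quantitative EPR on matched samples. Quote radical content beside each ceiling.

Finally, map 3290 and 1655 cm⁻¹. Describe light-driven assembly only where both rise beyond the masked row and scattering on freshly exposed solution agrees.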